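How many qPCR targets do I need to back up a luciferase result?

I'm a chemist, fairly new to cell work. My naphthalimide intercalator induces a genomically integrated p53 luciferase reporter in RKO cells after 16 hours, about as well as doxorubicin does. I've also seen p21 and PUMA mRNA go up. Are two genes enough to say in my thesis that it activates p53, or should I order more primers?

You could confirm ten genes and still wrongly name p53 as the cause. Nucleosome-destabilizing intercalators, doxorubicin included, can turn on integrated reporters without p53, and at least one does the same to native targets.

Spend the money on matched p53-knockout cells and rerun luciferase and qPCR beside the parental line. Swap doxorubicin for etoposide, which breaks DNA without stripping histones and should lose its reporter signal in the knockout. Claim p53 dependence if your compound's induction disappears too. Not every lab sees this bypass, so let your own comparison decide.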